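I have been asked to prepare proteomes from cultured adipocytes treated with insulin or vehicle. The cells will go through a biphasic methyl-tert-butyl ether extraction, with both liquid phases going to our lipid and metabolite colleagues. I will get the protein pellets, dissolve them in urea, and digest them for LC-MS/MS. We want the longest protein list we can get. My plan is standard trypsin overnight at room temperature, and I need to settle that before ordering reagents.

I know of one situation in which that overnight digest is a costly choice. When cultured cells are extracted with butanol/acetonitrile and their protein is left aggregated on unmodified silica beads, a rapid protocol with heat-stable trypsin at 60 °C identifies about 25–30% more proteins. The overnight digest there has fewer missed cleavages, so it looks better while finding less.

My protein will never be on beads, though. It will be an ether-extraction pellet dissolved in urea, and overnight digestion works well on that material. The whole workflow gives roughly a tenth more proteins than even the best bead digest, which suits a project that puts depth first. Whatever explains the shortfall on beads, I have no reason to assume that a long incubation is harmful in itself.

This route does involve more handling and more variable metabolite measurements, so I will mention that to my colleagues. I will order standard trypsin, dilute the urea as usual before adding the enzyme, and digest overnight at room temperature as planned.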